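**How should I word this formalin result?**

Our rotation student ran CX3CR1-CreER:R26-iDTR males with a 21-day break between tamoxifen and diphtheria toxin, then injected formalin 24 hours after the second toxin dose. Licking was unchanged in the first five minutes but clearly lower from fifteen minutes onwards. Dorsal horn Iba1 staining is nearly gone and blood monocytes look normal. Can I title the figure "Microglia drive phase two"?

**Best answer**

That title would credit microglia with an effect that may partly belong to dorsal root ganglion (DRG) macrophages. Your 21-day break protects monocytes, but these resident cells still get ablated, and they can promote pain. Nobody can tell from your data how much they account for.

The intact first phase doesn't settle it. Depleting macrophages with clodronate liposomes can give the same profile, although labs disagree about which phase changes. Nor is intraperitoneal clodronate a dependable control, because it can miss the DRG.

Run a fresh cohort, giving formalin 72 hours after the final toxin injection. By then DRG macrophage counts should be normal again, with spinal microglia still largely gone. That estimate isn't well replicated, so check it first at baseline and at 48, 72 and 96 hours, using roughly six mice each.

Harvest the animals you actually score. Stain lumbar DRG and dorsal horn for Iba1 and paw skin for F4/80, then normalise densities to controls. If only the cord is depleted and licking still falls, you can argue that microglia contribute, noting that restored macrophage numbers don't guarantee restored function.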